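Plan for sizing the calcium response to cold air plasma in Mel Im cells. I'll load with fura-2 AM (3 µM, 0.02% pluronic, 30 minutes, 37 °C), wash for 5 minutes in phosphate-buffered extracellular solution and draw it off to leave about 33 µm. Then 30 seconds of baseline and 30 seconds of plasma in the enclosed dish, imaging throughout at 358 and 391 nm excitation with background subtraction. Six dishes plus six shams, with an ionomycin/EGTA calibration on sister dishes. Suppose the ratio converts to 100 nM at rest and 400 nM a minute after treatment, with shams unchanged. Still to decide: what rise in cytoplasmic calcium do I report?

The obvious figure is a rise of 300 nM. Could plasma damage to fura-2 imitate it? The shams wouldn't reveal that, since they receive neither oxidants nor plasma light.

Simple bleaching removes signal at both wavelengths and largely cancels in the ratio. Taking a Kd of roughly 225 nM, going from 100 to 400 nM raises dye occupancy from about 30% to 65%. That means roughly a 40% fall at 391 nm, with little change at the nearly calcium-independent 358 nm. To mimic this, damage would have to convert a large share of the dye into something resembling its calcium-bound form. That is implausible in 30 seconds with the dye inside cells, where the shortest-lived radicals barely reach and thiols and peroxidases compete for the rest. Substantial dye loss would also be visible in the 358 nm trace I'm already collecting.

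The calcium reading holds. I'll report a rise of about 300 nM, from 100 to 400 nM (fourfold), one minute after treatment, with variation across the six dishes and shams unchanged.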